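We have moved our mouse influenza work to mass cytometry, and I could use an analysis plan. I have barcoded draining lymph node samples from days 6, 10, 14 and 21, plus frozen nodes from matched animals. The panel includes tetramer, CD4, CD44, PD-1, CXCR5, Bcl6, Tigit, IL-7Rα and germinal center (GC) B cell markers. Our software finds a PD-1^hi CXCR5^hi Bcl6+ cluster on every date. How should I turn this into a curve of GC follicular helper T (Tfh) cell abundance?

Decide what that cluster represents separately for each date. Before GCs form, cells can be high for PD-1 and CXCR5 while holding only the intermediate Bcl6 induced by dendritic cell priming. Much higher Bcl6 comes with later differentiation that needs B cells. One label across all dates would probably start your curve too soon, whichever instrument you use.

First, date the GCs independently. Enumerate GC B cells and stain the frozen nodes for GL7+ IgD-negative regions. They should emerge after day 7 and peak near day 14.

Second, partition tetramer+ CD44^hi CD4+ events into CXCR5-negative, intermediate and high populations on PD-1 and CXCR5. Use identical cutoffs for every barcode.

Third, export each population's mean Bcl6 signal per mouse, along with that of naive CD4+ cells. Untransformed ion counts take the place of fluorescence intensity. A positive/negative threshold would discard the difference you need.

Fourth, compute (high − naive) / (intermediate − naive). I would expect roughly 1 on day 6 and a much larger value on day 14. Plot the underlying means alongside it, since a falling intermediate signal also raises the ratio.

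Fifth, and most importantly, enter cells on the GC-Tfh curve only where Bcl6 is clearly above intermediate and GCs exist. Plot the other high-gate cells separately, without assuming they are direct precursors. Your curve should broadly parallel GC B cells, and Bcl6 may drop as GCs wane.

Sixth, subdivide the later intermediate populations. Tigit+ IL-7Rα-negative cells tend toward GC-Tfh, and those with the reverse profile tend toward memory. Look for Bcl6 to climb from Tigit-negative through Tigit+ to GC-Tfh. Skip this for day 6, since Tigit is nearly universal around the end of the first week. Expect about half of intermediate cells to retain it by day 14.

Not every lab sees the same Bcl6 pattern. Check the size of the rise in your samples, ideally with conventional flow cytometry on spare aliquots.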